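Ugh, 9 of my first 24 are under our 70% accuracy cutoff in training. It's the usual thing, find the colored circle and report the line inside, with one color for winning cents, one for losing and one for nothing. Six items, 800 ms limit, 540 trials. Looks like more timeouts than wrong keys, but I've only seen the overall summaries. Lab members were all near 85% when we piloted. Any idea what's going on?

My bet is that 800 ms is too tight for naive participants, since lab members tend to be practiced and fast. Split each person's errors into timeouts and wrong keys, by block and color.

- If answered trials are accurate and response times are cut off at 800 ms, it's the deadline. Raise it to 1,200 ms.
- If timeouts cluster early, add about 40 practice trials, starting untimed. If they come late, add breaks.
- If they cluster on the loss color, ask whether people are avoiding it, though they largely keep responding even when misses save money. Making misses cost more than hits would reward attending to it. Instead, equate learning opportunities by always presenting the color with the fewest correct responses.
- If answered trials are near chance, check the key instructions and line visibility.

Pause recruitment and try the fix on five naive people. Keep the cutoff, leaving out loss trials if missing them pays, and treat the revised version as a separate sample.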